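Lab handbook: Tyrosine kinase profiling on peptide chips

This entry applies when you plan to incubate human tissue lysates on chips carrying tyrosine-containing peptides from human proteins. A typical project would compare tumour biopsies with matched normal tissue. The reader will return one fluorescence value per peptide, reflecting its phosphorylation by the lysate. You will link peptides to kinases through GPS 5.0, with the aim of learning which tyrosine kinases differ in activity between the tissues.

1. Map each usable peptide to its parent protein and tyrosine position, and submit the protein sequences to GPS. This gives the predictor the full flanking sequence of each site.

2. Make two assignment tables, one at a 4% false-positive rate and one at 15%. This step matters most. It is tempting to keep only the strict table, but in GPS 5.0 human tyrosine kinases have more similar substrate sets at 4%. The overlap comes from the predictions, so expect it with chips too.

3. Run the same kinase enrichment with each table, using the peptides that pass quality control as background. Hold normalisation and the definition of a changed peptide constant, so that differences between runs reflect the cutoff alone.

4. Record how many peptides have an assignment in each run. Readers need to know how much of the chip each result represents.

5. For each kinase pair at each cutoff, divide the number of sites assigned to both by the number assigned to either. Flag this Jaccard index at about 0.5 or above, since such pairs are being judged on much the same evidence. Include pairs from different families, because the strict setting links kinases as distant as CSF1R and PTK2.

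6. List the changed peptides behind every enriched kinase. This shows whether several hits are separate findings or one signal appearing under several names.

7. Present both runs together. The 15% sets are more distinct but include more false positives, and whether they identify the active kinase more accurately is unproven.

8. Write the conclusion from the peptide lists, because rank alone hides shared support. Report a kinase individually when its signal comes mainly from peptides of its own. When the peptides are shared, enter every kinase that shares them on the follow-up list.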